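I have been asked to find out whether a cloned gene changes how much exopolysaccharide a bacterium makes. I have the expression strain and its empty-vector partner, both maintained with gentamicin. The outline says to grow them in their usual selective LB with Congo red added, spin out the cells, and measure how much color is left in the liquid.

My habit would be to keep selection throughout, but gentamicin can precipitate Congo red. I would be scoring that sediment as polysaccharide binding. A matching antibiotic blank cannot reliably rescue the measurement, since less dye stays dissolved and cells may alter the amount that falls out.

So gentamicin stops at the overnights. I will pellet those, resuspend them in plain LB, and start both strains at OD600 0.05 with 40 µg/mL dye and any inducer. My dye-free cultures and sterile dye medium will also lack gentamicin.

After static incubation, I will disperse pellicles, spin for five minutes at 14,000 × g, and read A490 against LB. Percent bound is 100 × [1 − (sample − dye-free culture)/sterile dye medium], normalized to biomass if growth differs.

Dropping selection risks plasmid loss, so I will compare endpoint colony counts with and without gentamicin. The evidence for precipitation is only qualitative, and I can check it by incubating and spinning sterile dye medium with and without each additive. My final medium must give no red pellet or absorbance drop.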